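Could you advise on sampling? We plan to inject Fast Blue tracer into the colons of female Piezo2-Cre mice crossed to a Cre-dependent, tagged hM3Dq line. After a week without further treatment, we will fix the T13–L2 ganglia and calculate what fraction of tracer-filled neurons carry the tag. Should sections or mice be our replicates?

A driver chosen for one population often marks others, which matters whenever those others contribute to the outcome. In flies, a sleep change attributed to a brain driver can probably arise from nerve cord cells that it also labels. In females of your cross, activating the receptor with clozapine N-oxide causes dyspnea or death, probably through lung afferents. Lower or intrathecal doses haven't helped, so activation experiments need colon-restricted expression and male positive controls.

Your mice will certainly express the receptor beyond colonic afferents, but that cannot change your fraction. Only tracer-filled neurons enter it, and you give no agonist. Keep the cross and treat each mouse as one replicate. Count nucleated profiles in well-spaced sections, pool them within each animal, and report the mean and spread across mice.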